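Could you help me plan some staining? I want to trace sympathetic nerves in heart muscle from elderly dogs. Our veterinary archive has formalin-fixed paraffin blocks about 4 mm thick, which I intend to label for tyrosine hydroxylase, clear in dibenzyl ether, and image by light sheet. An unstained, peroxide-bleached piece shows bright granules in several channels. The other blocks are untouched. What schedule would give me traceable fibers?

Those granules are probably lipofuscin. Quench them with copper sulfate before adding any antibody. Slide protocols put copper after staining, but in cleared blocks that suppresses the specific signal too, and washing may not restore it.

Deparaffinize, delipidate using tetrahydrofuran (THF) and dichloromethane, and rehydrate. Bleach in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in darkness, then give two one-hour PBS washes. Shake the blocks gently in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours at room temperature in darkness. Wash in PBS twice for an hour, then overnight. Now permeabilize, block, label at 37°C, and clear. The pigment stays suppressed through weeks of processing.

This procedure comes from human tissue, the evidence for the order is qualitative, and results vary between labs. Start with matched pieces of dog heart with and without copper, including no-primary controls. At identical settings, measure background and background-subtracted fiber signal separately, at the surface and center. Proceed if the granules dim while the fibers hold.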